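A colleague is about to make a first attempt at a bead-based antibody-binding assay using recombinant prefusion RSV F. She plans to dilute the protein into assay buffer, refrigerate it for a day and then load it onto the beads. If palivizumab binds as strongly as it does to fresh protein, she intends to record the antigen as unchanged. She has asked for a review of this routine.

Palivizumab signal comes from both conformations of F, so it cannot show that the antigen remains prefusion. On a cold-sensitive clinical isolate in suspension, a day at 4 °C removes over half of the prefusion signal without changing total F, and 20 °C partly preserves it. Treat recombinant F's cold stability as unknown. She should hold aliquots for a day at both temperatures, also probe with prefusion-specific AM22, and compare AM22/(AM22 + palivizumab) with fresh protein. She should keep refrigerating if that ratio holds, and otherwise use 20 °C if it holds there or dilute just before loading.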